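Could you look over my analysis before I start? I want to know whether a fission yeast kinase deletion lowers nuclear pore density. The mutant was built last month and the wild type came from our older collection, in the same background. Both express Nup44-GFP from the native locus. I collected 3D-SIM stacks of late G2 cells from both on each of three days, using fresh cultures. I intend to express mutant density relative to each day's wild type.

Your analysis is sound. Strains from different collections cause trouble when they carry different tagged nucleoporins, since counts can then differ regardless of brightness or subcomplex. Both of yours carry Nup44-GFP, so there is no marker offset between them and no extra baseline to measure.

Count spots with fixed settings and divide by each nucleus's convex hull area. Divide those densities by the wild-type mean for the same day, and report the ratios across your three replicates. A ratio consistently below one supports a lower density of detectable pores in the mutant.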